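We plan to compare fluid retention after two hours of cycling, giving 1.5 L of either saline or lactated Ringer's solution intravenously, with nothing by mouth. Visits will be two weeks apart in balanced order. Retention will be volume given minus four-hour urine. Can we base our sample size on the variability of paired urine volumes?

Carryover is the usual concern, but two weeks allows ample recovery. More interesting is that your outcome is a remainder, which swells with anything uncounted, much as calipers on a mouse's cheek tumor count neighbouring muscle as tumor. When concentrated milk is drunk after exercise, malabsorbed carbohydrate can carry water into stool, even without known lactose intolerance. A urine-based advantage may then be false, however large the sample.

That requires something unabsorbed in the bowel, and your fluids go straight into a vein. So yes, use the urine volumes. With equal infusions, the paired urine difference gives your retention difference. Choose the smallest difference worth detecting, take the standard deviation of paired differences from a pilot, and run an ordinary paired power calculation.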